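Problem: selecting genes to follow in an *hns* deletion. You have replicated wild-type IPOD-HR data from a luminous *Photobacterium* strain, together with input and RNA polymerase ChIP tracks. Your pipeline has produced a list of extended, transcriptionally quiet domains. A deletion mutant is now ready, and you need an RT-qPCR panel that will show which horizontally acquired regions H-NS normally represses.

Before ordering primers, find out whether the pipeline reports only high scores. Some protein-bound DNA is underrepresented at the interphase. In *Vibrio cholerae*, the AT-rich domains that overlap H-NS extensively are negative. Positive domains there are quiet too, but are GC-richer and enriched for metabolic functions. Your list could thus look convincing while omitting the best targets, and relaxing the cutoff will not recover them.

1. Smooth the robust z-scores using windows of 256 bp and 512 bp.
2. Take the 256 bp track's 90th percentile as a starting cutoff, or its 75th for loose calls. Seed wherever the 512 bp track's median over 1,024 bp or more exceeds it. Extend while this holds, ending at zero crossings.
3. Flip the sign of every score, recalculate the cutoff, and repeat. Store these negative domains separately.
4. Open the IPOD-versus-input track from before polymerase subtraction, and discard negative domains that are not depleted there. Subtraction can produce false troughs over heavily transcribed genes.
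5. Retain domains with low polymerase occupancy, matching replicates, and sufficient uniquely mapped input. Mark poorly mapped repeats as missing.
6. Before selecting on composition, compare each class with the rest of the genome for AT content, mobile elements, and any known binding sites, using length-preserving permutations. Inspect any known silenced islands too.
7. Draw the panel from both classes, favoring the one these checks implicate. In this *Vibrio* relative, the negative class is the leading candidate.

Judge derepression by increased transcripts and polymerase occupancy, one domain at a time, because only some may respond. If you profile the mutant by IPOD-HR, keep the wild-type boundaries and allow for scores rising when a protein that causes depletion is lost.

The link between negative domains and H-NS rests largely on ChIP-seq from a different *V. cholerae* strain, so treat your targets as candidates until the deletion supports them.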